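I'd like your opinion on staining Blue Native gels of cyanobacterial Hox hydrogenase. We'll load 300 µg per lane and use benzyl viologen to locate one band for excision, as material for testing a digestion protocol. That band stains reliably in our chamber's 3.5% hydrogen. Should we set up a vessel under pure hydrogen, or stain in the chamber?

A single weak stimulus always makes me ask what might fail to respond, because anything below threshold looks absent. Filaments suited to a rat's paw, for instance, are often too gentle to make it withdraw its chin while feeding. Likewise, chamber gas can leave even a major Hox complex unstained, probably for want of hydrogen, which is why inventories call for 100% H2.

But that only causes an error if you need the hidden forms, or draw conclusions from blank parts of the lane. You need the position of one band that already appears. Others may well stay invisible, and revealing them wouldn't change where you cut.

Use the chamber. Put the gel in anoxic buffer with 1 mM benzyl viologen, wait for your usual band, photograph it and excise it.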